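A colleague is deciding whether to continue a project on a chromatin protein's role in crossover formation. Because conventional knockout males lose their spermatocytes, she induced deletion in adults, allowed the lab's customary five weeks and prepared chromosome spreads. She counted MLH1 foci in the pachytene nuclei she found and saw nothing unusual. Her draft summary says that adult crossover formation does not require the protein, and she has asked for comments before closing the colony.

Keep the colony, because those nuclei may never have lost the protein. Depletion can occur within days in nondividing spermatocytes. If deficient cells then die unreplaced, five weeks leaves mainly cells that avoided deletion, with normal foci.

Examine sections on alternate days from the last injection through day 8, scoring pachytene cells per tubule and their protein-negative share. Repeat the MLH1 analysis at the first point where most lack protein but numbers still approach those of treated controls. Base the crossover conclusion on cells confirmed to be negative.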